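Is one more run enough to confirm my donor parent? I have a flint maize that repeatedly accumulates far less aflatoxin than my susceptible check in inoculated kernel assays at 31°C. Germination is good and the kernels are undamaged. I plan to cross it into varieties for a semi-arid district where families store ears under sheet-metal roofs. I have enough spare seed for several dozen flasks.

Spend that seed on two temperatures. Under those roofs, grain may reach 35°C, where Aspergillus flavus still makes abundant aflatoxin and a kernel's resistance can disappear completely. Further repeats at 31°C cannot detect this.

Incubate the flint and your checks concurrently at 31°C and 35°C, or whatever upper temperature local storage records support. Use at least three replicates in each of two runs. If the flint matches the susceptible check only when hot, take that seriously and look for another donor. How often this happens is uncertain, so test before crossing.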